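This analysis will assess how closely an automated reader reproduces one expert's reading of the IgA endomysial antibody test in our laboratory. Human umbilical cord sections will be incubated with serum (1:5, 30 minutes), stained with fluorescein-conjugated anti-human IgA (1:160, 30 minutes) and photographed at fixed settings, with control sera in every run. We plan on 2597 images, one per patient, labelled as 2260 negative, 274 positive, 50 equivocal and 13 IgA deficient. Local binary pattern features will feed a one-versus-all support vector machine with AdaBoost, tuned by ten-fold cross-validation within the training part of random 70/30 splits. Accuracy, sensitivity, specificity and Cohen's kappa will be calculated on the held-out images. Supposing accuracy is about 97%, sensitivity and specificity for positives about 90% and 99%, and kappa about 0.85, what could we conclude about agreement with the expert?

Because 87% of images are negative, accuracy could flatter a classifier that favours that class. However, calling everything negative would give 87% accuracy, zero sensitivity and a kappa of zero. Our supposed results are far beyond that: errors fall from 13% to 3%, and kappa already discounts agreement expected from class frequencies. Each test set would contain roughly 82 positives, of which about 74 would be recognised, with about seven false positives. Imbalance cannot explain this performance, although the few equivocal and IgA-deficient images will not support precise estimates for those categories. We would conclude that the reader agrees very well overall with this expert in our laboratory, missing about one in ten expert-labelled positives.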